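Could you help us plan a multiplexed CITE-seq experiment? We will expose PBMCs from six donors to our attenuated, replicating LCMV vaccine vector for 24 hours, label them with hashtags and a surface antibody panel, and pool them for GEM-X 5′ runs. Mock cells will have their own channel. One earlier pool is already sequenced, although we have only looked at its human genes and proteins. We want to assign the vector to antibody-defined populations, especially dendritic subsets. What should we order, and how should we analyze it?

The standard 5′ oligo-dT primer captures LCMV vector RNA even though that RNA carries no poly(A) tail. Hashtags and antibodies leave this primer unchanged, so you need no extra oligos for the vector. Designing a viral spike-in seems logical, but it would spend time recovering a signal that you probably already have.

1. Begin with the reference, which matters most. Add the coding sequences of NP, GP, L, Z and your transgene to the human FASTA, and give each a gene annotation in the GTF. Realign your earlier pool before doing any bench work, and use this reference for all later samples, including mocks.

2. For new pools, enrich HLA-DR-positive cells and load generously. Even 3,000 enriched cells yield only dozens per rare dendritic subset, and pooling divides those among donors.

3. Run reverse transcription as supplied, and aim for 30,000 or more gene expression reads per cell, budgeting antibody reads separately.

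4. Demultiplex, remove doublets and label the populations. Mark cells with any vector gene as positive, then divide positives by all cells for each donor and population. Give depth-normalized NP among positives as a separate measure, because load need not follow frequency.

5. Confirm that the mock channel is clean and that monocytes and dendritic cells dominate the signal. Near a multiplicity of one, something like a third of monocytes is a reasonable expectation. Your mock channel says nothing about ambient vector RNA, so examine lymphocytes and empty droplets in the exposed channels. Require more counts per cell if they show appreciable background.

6. Within each population, compare host responses across positive cells, exposed negative cells and mocks.

Describe your cells as vector RNA-positive, since they may not be producing virus, and an unknown share of infections may go undetected. Whether specific primers would improve sensitivity in droplets has not been established. I would consider them only if counts stay poor while an independent assay, such as flow cytometry, shows clear infection.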